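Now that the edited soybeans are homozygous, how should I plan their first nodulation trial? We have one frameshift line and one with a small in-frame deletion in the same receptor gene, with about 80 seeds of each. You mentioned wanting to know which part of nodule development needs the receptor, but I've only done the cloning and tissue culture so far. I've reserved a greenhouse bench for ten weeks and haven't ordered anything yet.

I'd run one time course comparing both lines with their parent, scoring infection, nodule formation and function. Add unedited siblings if available, to control for tissue culture effects.

- Order a strain proven highly effective on your cultivar, usually Bradyrhizobium diazoefficiens USDA110, ideally also a GUS-marked version and stain to show infection threads. You'll need 2 L pots, sand, vermiculite and nitrogen-free nutrients.
- Sow about 40 seeds per genotype, one per randomized pot, at around 26 °C with 16-hour days. That covers three harvests of ten, five uninoculated controls and losses.
- Give each seedling 1 mL of culture at an OD600 of about 0.1. Start cultures a week ahead, as they grow slowly.
- At 7 days after inoculation, examine root hair curling, infection threads and primordia. At 14, count nodules. At 28 to 35, count, weigh and slice them to check for pink interiors, and record shoot dry weight.

No curling suggests failed early signalling, stalled threads suggest an infection defect, and white nodules on pale plants suggest a later problem. The in-frame line may retain some function. If even the frameshift looks normal, check for a duplicate gene, as most soybean genes have one.

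This leaves time for a short repeat of the informative stage. If either line has a partial defect, include a second effective strain in that repeat, on the parent too, before naming the stage. In Medicago, a poorer partner can make a weak allele seem to fail earlier, though soybean may differ. Grow five spare plants per line with fertilizer now to replenish your seed.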